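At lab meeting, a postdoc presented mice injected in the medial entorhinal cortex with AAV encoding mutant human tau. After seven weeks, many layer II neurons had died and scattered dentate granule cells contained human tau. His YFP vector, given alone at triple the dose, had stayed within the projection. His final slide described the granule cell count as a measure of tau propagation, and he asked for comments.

The reviewer replied that those granule cells might well be making tau from vector shed by dying terminals. Tripling a harmless vector tests only healthy axons, so the YFP result cannot tip the balance toward propagation. She asked for YFP plus toxic tau vector, compared with YFP alone at matched capsid, promoter, duration and particle total. Yellow granule cells confined to degenerating pathways would indicate nonspecific spread. Support for shedding is indirect, she added, so he should hybridize for transgene RNA. Meanwhile, the slide should say that protein and vector transfer remain indistinguishable.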